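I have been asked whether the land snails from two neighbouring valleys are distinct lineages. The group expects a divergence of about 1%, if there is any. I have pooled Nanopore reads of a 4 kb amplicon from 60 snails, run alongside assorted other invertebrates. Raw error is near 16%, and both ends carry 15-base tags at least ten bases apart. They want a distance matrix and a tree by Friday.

To see a 1% difference, I need consensus error well below that, which makes read assignment my main decision. Allowing four tag edits would fill the bins, but noisy tags can match the wrong specimen despite their spacing. Mixed bins can push error from around 0.2% to around 2%, enough to invent long branches or bury a real split.

So I will require both tags within two edits, handle primer tolerance separately, and filter for quality and length. I want 100 or more reads per snail and will accept 30. Snails below that get one attempt at three edits before going back for sequencing. I will cluster each bin to look for other taxa before drafting and polishing.

These thresholds have not been widely validated, so I should demultiplex at several settings and stay below any surge in unused tag pairs. I also need Sanger references for a few deeply covered snails, to see where repeated subsamples of increasing size stop improving. If a well-covered snail changes branches under looser matching, I will distrust the looser placement.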